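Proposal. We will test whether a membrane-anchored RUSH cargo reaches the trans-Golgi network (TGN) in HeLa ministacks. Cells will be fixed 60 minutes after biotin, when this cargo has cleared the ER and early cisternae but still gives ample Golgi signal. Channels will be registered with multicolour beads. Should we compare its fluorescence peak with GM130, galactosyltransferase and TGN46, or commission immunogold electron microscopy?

Review. Chromatic error would be the usual objection, and bead registration deals with it. I did pause over representing many molecules by one position, since a summary can conceal a subgroup, as normal growth conceals a damaged minority in yeast with poorly protected chromosome ends. At 25–40 minutes, cis and TGN cargo can average to a false trans-Golgi plateau. Experience differs between laboratories, so such early plateaus need checking by a longer chase, electron microscopy and furin cleavage.

That distortion requires cargo at the entry face, however, and yours will have left it. Use fluorescence as proposed, and ask whether the peak lies beyond galactosyltransferase and coincides with TGN46.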